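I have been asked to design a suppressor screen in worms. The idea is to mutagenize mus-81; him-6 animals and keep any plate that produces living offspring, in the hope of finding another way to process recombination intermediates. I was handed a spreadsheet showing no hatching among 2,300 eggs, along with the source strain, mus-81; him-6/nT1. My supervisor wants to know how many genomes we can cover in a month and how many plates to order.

A spreadsheet like this comes from picking balancer-free daughters out of a balanced stock and counting how many of their eggs hatch. All 2,300 eggs therefore trace back to nT1 grandmothers. That matters, because this genotype gives no viable progeny when derived from him-6/nT1, but around 15–20% when mus-81 is balanced over hT2. The balancer can influence the result even after it has segregated away, and a larger count would never expose that.

My screen assumes that unsuppressed animals leave nothing alive. If they can survive unaided, a growing plate need not contain a suppressor, and candidates could seem to hold up in other backgrounds for no reason beyond the baseline. I need that baseline before ordering anything.

1. I will outcross both mutations at least four times, build mus-81/hT2; him-6 with GFP-marked hT2, and freeze it promptly because him-6 destabilizes the genome.
2. I will pick non-green L4s from green mothers and calculate hatched eggs over total eggs. Later generations fluctuate, so I will use only these first homozygotes.
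3. I will measure the single mutants too. At roughly 0.84 for mus-81 and 0.43 for him-6, independence predicts about 36%, so 15–20% would still be a synthetic reduction.
4. I will try to keep unmutagenized doubles going without a balancer for several generations, then genotype them. A continuing line would rule out simple survival as my selection.
5. I will repeat this with a second allele, in case my stock already harbors a suppressor.

Nobody knows why the routes differ, and background effects have not been fully excluded, so I will record both results with their balancers and trust the one backed by steps 4 and 5. I am telling my supervisor that we will probably need to screen for improved hatching above a measured baseline, and that the plate order should wait.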